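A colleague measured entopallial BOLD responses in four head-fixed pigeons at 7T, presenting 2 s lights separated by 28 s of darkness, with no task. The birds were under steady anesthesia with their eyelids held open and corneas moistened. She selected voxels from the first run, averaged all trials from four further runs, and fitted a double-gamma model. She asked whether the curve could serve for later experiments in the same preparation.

Passive stimulation becomes a problem when awake, habituated pigeons shut their eyes and drift off during long dark intervals. Their average then mixes seen and unseen lights. In that setting, approved overnight water withholding and a sip during each light give them a reason to keep watching.

These birds, however, were anesthetized with their lids held open. Light reached the eye on every trial, and there was no voluntary attention to maintain. Water would serve no purpose and could be aspirated. Her passive design is appropriate.

She should proceed with the ordinary analysis. After detrending, each trial is expressed as percent change from the 2 s before onset, and the average is fitted with the stimulus boxcar convolved with a difference of two gamma functions. Reserving the first run for voxel selection correctly prevents that selection from inflating the amplitude. Because the undershoot is usually poorly constrained, she should bound its parameters from pilot data and inspect the residuals.

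If the fit is good, she can use the curve under the same anesthetic conditions.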